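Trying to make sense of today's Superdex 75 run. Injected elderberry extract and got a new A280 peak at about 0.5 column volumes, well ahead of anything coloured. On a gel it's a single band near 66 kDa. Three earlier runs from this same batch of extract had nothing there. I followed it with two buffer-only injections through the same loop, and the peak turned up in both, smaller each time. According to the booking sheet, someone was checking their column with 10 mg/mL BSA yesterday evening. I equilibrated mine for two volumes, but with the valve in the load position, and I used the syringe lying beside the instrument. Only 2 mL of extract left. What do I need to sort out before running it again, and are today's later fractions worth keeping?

That peak is almost certainly BSA left in the loop or the borrowed syringe. In the load position the loop is bypassed, so equilibration never washed it, and the shrinking peaks in your blanks fit washout.

Use a new syringe and either swap the loop or clean it. With the column bypassed, flush the port, loop and valve in both positions with water, then 0.5 M NaOH for 15 to 30 minutes, then water and buffer until the pH is back to normal. Reconnect, equilibrate for two column volumes in inject, and run a blank. If the peak persists, replace the fill port and make fresh blank buffer, since the syringe may have contaminated yours. Once the blank is flat, spin your extract and try 50 to 100 µL before committing the rest.

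Keep today's later fractions, cold and dark, or frozen for longer storage. BSA elutes well ahead of small molecules, so they should contain little of it. It does bind polyphenols, though, so some may be depleted. Overlay the trace on your three earlier runs and check the fractions you want on a gel. If the later peaks match and there's no 66 kDa band, use them for exploratory work, but take quantitative results from a clean run.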